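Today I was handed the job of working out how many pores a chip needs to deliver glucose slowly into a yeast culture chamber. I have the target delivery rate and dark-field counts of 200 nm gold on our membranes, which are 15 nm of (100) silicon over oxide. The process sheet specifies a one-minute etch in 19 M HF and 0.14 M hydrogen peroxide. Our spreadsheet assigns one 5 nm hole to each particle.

I must get the peroxide down to about 20 mM, with HF unchanged, before calculating any delivery rate. The listed bath would suit bulk silicon, but on a thin film over oxide it can let gold wander sideways and open slits up to micrometers long. One slit could leak as much glucose as many pores.

I will make fresh 160:320:1 water, 49% HF and 30% peroxide by volume, mask the backside oxide, and etch for 60 seconds with 10–20 µL. This acid can kill through skin, so full HF precautions apply.

The peroxide guidance is qualitative and comes from slightly thicker silicon, so I need a test chip. If broad SEM views reveal slits, I will halve only the peroxide and retry. Then I will count circular undercuts, confirm that the channels pass through the oxide, and measure pore radius a by TEM.

Each pore should deliver roughly DΔc/[t/(πa²) + 1/(2a)], for diffusivity D, concentration difference Δc and silicon thickness t. Dividing the target rate by that gives my first estimate of the number needed.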